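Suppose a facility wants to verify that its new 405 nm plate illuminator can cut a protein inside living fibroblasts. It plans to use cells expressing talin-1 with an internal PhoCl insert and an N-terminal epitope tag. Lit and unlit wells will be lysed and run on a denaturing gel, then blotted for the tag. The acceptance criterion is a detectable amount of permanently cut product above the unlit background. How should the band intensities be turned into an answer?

Begin with what the measurement has to establish. PhoCl causes trouble when cell collapse is used to judge whether a load-bearing linkage matters. After residue 447 of talin-1, it leaves fibroblasts spread even under intense violet light. This facility needs only some permanent product and will observe that product directly, so cell shape never enters the calculation.

1. Let a lane contain N tagged molecules, of which a fraction f have a cut backbone. There are then N(1 − f) intact molecules and Nf tagged fragments.

2. Denaturation separates cut pieces whether or not they had moved apart in the cell. The tag therefore appears in a full-length band and a shorter band at the predicted fragment size.

3. Each species carries one tag. After local background subtraction, the intact signal is U = aN(1 − f) and the product signal is P = bNf, where a and b describe recovery, transfer and detection. Keep exposures within the linear range so that these proportions hold.

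4. Take a and b to be equal. This is the assumed step, since large and small proteins can transfer differently. N then cancels, giving f = P/(P + U). Unequal transfer would bias the fraction, but a light-dependent product band would still demonstrate cutting.

5. Some fragment may be present without illumination. Calculate f₀ in the same way from unlit wells processed alongside the others.

6. If light cuts a fraction c of the previously intact molecules, then f = f₀ + c(1 − f₀). Rearranging gives c = (f − f₀)/(1 − f₀).

7. Compare replicate wells to see whether the increase exceeds the scatter among unlit samples. The criterion requires c to be detectably above zero, and it need not approach one.

A noncovalent pair such as AsLOV2-Zdk2 would yield no permanent cleavage product to measure. Keep PhoCl, and accept the illuminator on a reproducible increase in the correctly sized band, whether or not the cells collapse.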